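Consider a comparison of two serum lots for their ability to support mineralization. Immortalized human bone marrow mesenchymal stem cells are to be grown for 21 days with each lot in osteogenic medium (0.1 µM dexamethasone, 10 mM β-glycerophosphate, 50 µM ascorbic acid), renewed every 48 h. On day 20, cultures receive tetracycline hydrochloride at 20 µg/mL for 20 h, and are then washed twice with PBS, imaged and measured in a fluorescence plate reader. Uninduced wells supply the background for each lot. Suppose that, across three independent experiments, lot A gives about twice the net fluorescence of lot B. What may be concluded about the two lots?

Tetracycline binds calcium in deposited mineral, so the fluorescence remaining after washing reflects how much mineral the cultures have laid down. Subtracting each lot's uninduced wells accounts for background from cells, plastic and serum, and the images show whether the signal lies on deposits.

One might wonder whether a calcium-binding antibiotic could itself alter differentiation or mineralization. That would matter most if it were present throughout the culture, but here it is given once, for the last 20 hours of a 21-day experiment, when differentiation and most deposition have already taken place. Both lots also receive the same dose. To create a twofold difference, it would have to act very strongly, and differently in the two sera, within that final day, which is implausible.

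Lot A therefore supports more mineralization than lot B in these cells under these conditions, giving about twice the tetracycline-labelled mineral signal across three independent experiments. It is the better choice for this osteogenic protocol.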